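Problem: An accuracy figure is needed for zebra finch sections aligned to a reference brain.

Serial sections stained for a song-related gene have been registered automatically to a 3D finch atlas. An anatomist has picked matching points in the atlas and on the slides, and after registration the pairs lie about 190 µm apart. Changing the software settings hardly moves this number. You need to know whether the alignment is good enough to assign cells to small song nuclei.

Test both the anatomist and the software on sections simulated from the atlas, where the correct mapping is known. Your 190 µm is a target registration error (TRE), which includes her error in placing points. That can be several times the software's error and can hide any benefit from tuning. Marking twice will not expose a spot or section that she always chooses wrongly.

1. Have her define about 20 landmarks throughout the atlas.
2. Reslice the atlas at your typical oblique angle and section spacing, discarding partial end slices.
3. Rotate and shift each slice randomly, starting with limits of 2.5° and 10 pixels and adjusting to your slides. Add nonrigid warps from real registrations, change the contrast, and save every transform.
4. Register this stack with your usual settings, including the search for angle and planes.
5. Have her mark the unregistered stack and several real brains, choosing sections herself, blind to transforms and results.
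6. Call the true section-to-atlas mapping G and the estimate T. For each atlas landmark a, let s be its true position on the nearest simulated section and h her mark. Confirm that G(s) lies within half a section spacing of a.
7. Calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined TRE |T(h) − a| in 3D, multiplying by voxel size.
8. Report all three distributions beside each bird's real TRE, labelled as combined annotator and algorithm error.

If real TRE resembles annotator error, the evaluation probably cannot resolve anything finer. If it is much larger, inspect overlays for misregistration or ambiguous anatomy. Do not subtract the two, because the difference is noisy and the conditions differ.

Regard simulated algorithm error as optimistic, since the stack has the atlas's anatomy, no tears, and warps the software can represent. Evidence on the size of the gap is thin, so rely on your own measurement.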